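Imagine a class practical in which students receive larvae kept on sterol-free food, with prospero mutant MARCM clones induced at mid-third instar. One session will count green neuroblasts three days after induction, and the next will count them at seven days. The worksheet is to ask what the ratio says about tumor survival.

A neuroblast enters the tally only if it is present and labelled. Thus G = fN, where G is the green count, N the clone's neuroblasts and f the fraction labelled. G is therefore a minimum, and G₇/G₃ = (f₇/f₃)(N₇/N₃).

By day seven, many of these neuroblasts retain Miranda but lose GFP, so the ratio can fall with N unchanged.

Students must therefore look for GFP-negative, Miranda-positive clusters, using identically fed uninduced siblings to recognize normal neuroblasts. If such cells accumulate, first try estimating N from contiguous extra Miranda-positive cells. Accept "regression" only if that estimate falls too.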